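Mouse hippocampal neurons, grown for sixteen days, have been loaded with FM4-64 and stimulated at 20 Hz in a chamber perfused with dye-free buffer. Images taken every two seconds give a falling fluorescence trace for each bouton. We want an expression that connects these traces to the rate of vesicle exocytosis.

Let F be the releasable fluorescence, after subtracting what survives a final 100 seconds at 20 Hz. During an interval dt, a fraction k(true) × dt of labeled vesicles fuses. Each loses a fraction f of its dye before retrieval, so

dF = −f × k(true) × F × dt.

Rearranging gives

k(observed) = −(dF/dt)/F = f × k(true).

The trace therefore supplies only a product, and f = 0.5 halves the apparent rate. Perfusion cannot guarantee f = 1, because it removes dissolved dye, whereas FM4-64 lingers in membranes.

To push f toward one, perfuse a β-cyclodextrin scavenger, Advasep-7 or Captisol, at about 1 mM. Since f is set at each fusion, the scavenger must remain throughout stimulation as well as the wash.

The equation also suggests a test. If f is already one, a dye that dissociates more quickly cannot destain sooner. Compare FM4-64 with FM2-10, both with scavenger, and improve clearance if FM2-10 is faster. Published results are mixed, so this test matters. Once the dyes agree, evaluate k over 20-second windows.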